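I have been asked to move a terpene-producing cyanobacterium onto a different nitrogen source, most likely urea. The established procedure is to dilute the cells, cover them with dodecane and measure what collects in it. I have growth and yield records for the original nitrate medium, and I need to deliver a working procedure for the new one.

Which parts of the procedure am I assuming will transfer? The solvent is easy to overlook because I think of it as a collection device. Yet it touches living cells, and a layer they tolerate on nitrate can suppress a sparse population on urea. I need to establish tolerance again.

I will run both media at matched nitrogen, with triplicates receiving solvent at the start, at about 72 hours or not at all. For each medium, growth with solvent divided by growth without it tells me what the overlay itself costs.

If starting with solvent costs nothing, I have no reason to postpone it. Otherwise, I favour the three-day head start. Some terpene will escape, though probably little from so few cells, and an early setback would keep reducing output later. Persistent inhibition would send me to a longer delay or denser start.

My deciding number will be everything recovered, samples included, per volume of culture. Since this guidance comes from just one strain and solvent, I must measure the gain before promising one.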